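Check fusion by microscopy before trusting low mating colony counts

In *Cryptococcus deneoformans* JEC21 × JEC20 crosses, deleting the nuclear fusion gene KAR5 from both parents cuts double-resistant colonies to about a third of wild type. Yet cells joined by a conjugation tube fuse about as often as wild type. Reading colony counts as cell fusion would therefore make you report a defect that these pairs do not have.

Before calling low counts a fusion defect, score fusion directly. Label one parent fluorescently, for example with Nop1-GFP, and set up mutant and wild-type crosses together on V8 medium. After 24 hours, examine about 100 tube-joined pairs per cross and record the fraction with signal in both cells. This distinguishes KAR5 loss from a true membrane fusion defect, such as PRM1 loss, although both give few colonies.

Why the colonies go missing is not established. Nuclei in this species often fuse soon after the cells do, and losing KAR5 from both parents reduces this. Products with unfused nuclei may then arrest or die, although some do grow as hyphae on mating medium. Alternatively, mutant crosses may form fewer pairs, through gene loss or strain differences, which scoring only joined pairs would miss. So do not treat the gap between the assays as a measure of survival.

To locate the loss, use parents that each resist only one drug, counting the fluorescent tag's marker. Split replicate mutant and wild-type patches at 24 hours. Count joined and fused pairs per total cells in one half. Plate the other on double-drug and nonselective media. If mutants yield fewer colonies per fused pair, report reduced recovery after fusion, without yet blaming nuclear fusion. If pairs are scarce, test complemented strains before attributing poor pairing to the gene. If neither falls, repeat at your usual plating time.

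The mismatch is known in this one strain pair, and its reach to other backgrounds or nuclear fusion genes is not established. It is not unique to KAR5: when one parent lacks PRM1, colonies fall much further than visible fusion. KAR5 loss also lowers counts in one-mutant crosses and same-sex XL280 crosses, but whether those pairs fuse normally is unknown. In *C. neoformans* H99 × KN99, deleting KAR5 does not lower counts.

Colony counts correctly flag the fusion defect when both parents lack PRM1. If you need products that form colonies under double selection, count colonies. If you want to claim that joined cells fail to fuse, score fluorescent mixing, and make that claim only if mixing falls too.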